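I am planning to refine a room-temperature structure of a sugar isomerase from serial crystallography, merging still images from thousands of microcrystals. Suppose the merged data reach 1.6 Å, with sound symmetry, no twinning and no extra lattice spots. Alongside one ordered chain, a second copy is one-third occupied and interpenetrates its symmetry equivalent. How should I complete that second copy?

Its density is weak and mixed with its equivalent's, so rebuild in a temporary, clash-free tripled cell. Include three translated ordered chains and the second copy once, all fully occupied. For tripled a, reindex as (3h, k, l) and give every reflection a free-R flag, preserving existing ones. REFMAC5 fills unmeasured reflections from the model, separating the densities without adding experimental information, so validate extensively. If the separated map reads more easily, you gain time. Finally, collapse to the measured cell, restore occupancy 0.33, refine, and judge R-free and difference density there.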